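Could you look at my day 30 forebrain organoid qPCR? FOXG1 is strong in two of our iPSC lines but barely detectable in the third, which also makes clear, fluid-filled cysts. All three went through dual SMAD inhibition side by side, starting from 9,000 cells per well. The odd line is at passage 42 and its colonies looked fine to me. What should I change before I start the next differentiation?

My best bet is that the third line is being patterned away from forebrain by higher endogenous WNT or BMP signalling. Clear cysts with little FOXG1 suggest choroid plexus or cortical hem. I'd add WNT inhibition, such as 2 µM XAV939, alongside dual SMAD inhibition, starting on day 0.

The next possibility is failed neural induction, with cysts of non-neural epithelium. Good-looking colonies can hide early differentiation, so start from cultures at 70 to 80% confluence and check OCT4 and TRA-1-60. The line may also have acquired a genetic change by passage 42. Thaw an earlier vial and run a SNP array, since a standard karyotype misses small gains such as 20q11.21. Test for mycoplasma too.

Your existing cDNA is the quickest way to separate these. High TTR, LMX1A and RSPO2 indicate choroid plexus or hem. Low SOX1 and PAX6 with high KRT8 and TFAP2A suggest non-neural ectoderm, in which case strengthen BMP inhibition. High EN1 or GBX2 indicates caudal tissue, which also calls for WNT inhibition.

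For the next run, keep 9,000 cells per well and compare 0, 2 and 5 µM XAV939, with a good line alongside. Check FOXG1 around day 18 to 20. If neither that nor earlier cells helps, switch clones. Use the final protocol for all three lines if you're comparing them.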